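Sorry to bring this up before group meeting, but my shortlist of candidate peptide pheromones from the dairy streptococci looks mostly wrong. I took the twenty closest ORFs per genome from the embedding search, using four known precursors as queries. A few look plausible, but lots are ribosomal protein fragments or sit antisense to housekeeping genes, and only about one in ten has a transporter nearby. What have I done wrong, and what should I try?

The main problem is probably that taking twenty per genome forces junk onto the list, since each genome may have only a few real pheromones. Short spurious ORFs also embed unreliably.

Before the meeting, remove ribosomal fragments and ORFs largely overlapping housekeeping genes on either strand. Rank the rest by ribosome binding site and proximity to an Rgg/ComR regulator, two-component system or peptidase-containing exporter. Don't require a transporter, because SHP and ComS peptides use machinery encoded elsewhere. Present the survivors as provisional.

Afterwards, check where held-out known precursors rank in a whole genome. Cosine can bury short relatives, though not in every dataset, so compare Manhattan distance on unnormalised vectors, and try centring. Then set a score cutoff by comparing those precursors with shuffled decoys. If they don't separate, search directly beside those regulators, allowing ORFs down to about ten codons. Check your length cutoff anyway, as many SHP and ComS precursors are under 30 residues.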